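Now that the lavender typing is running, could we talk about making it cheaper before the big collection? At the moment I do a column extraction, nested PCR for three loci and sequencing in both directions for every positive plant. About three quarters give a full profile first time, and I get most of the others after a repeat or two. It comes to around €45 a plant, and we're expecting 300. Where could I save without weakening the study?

I'd start by sequencing in one direction, in full plates. Six reads per plant are probably your biggest expense, and this halves them. Use your existing traces to choose the better primer for each locus and check that it alone gives the same genotypes. Keep both directions for new alleles, ambiguous bases and any locus too long for a clean read of about 700 bases. Get quotes for the whole job, with and without cleanup, since prepaid plates are usually much cheaper than tubes.

Next, cut the repeats. If you screen by qPCR, see whether the failures have late Cts. Those need more template, while strong positives that fail are probably inhibited and worth trying at 1:10. Repeat only the missing locus, send only clear single bands, and stop after two retries. Don't simply drop the difficult plants, as that could bias you against low-titre strains.

PCR volumes can usually come down to 10 to 15 µL for the first round and 20 µL for the second. Strong positives may also work with a single round of 35 to 40 cycles. Try both changes on about 24 existing extracts, including some weak ones, before committing.

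I'd keep the columns. Lavender is rich in inhibitors, and the few euros saved with CTAB can disappear in labour and repeats. It pays mainly if your lab already does it well.

For a bigger saving, you could type all 300 at the most variable locus and add the other two for a subset covering every site and allele, plus all rare types. That suits mapping the main strains, but if your conclusions rest on multilocus genotypes, keep all three. Barcoded amplicon sequencing is also worth a quote at 900 products, particularly if you see mixed infections and someone can handle the analysis.

With all three loci retained, €25 to €30 a plant seems a reasonable target, depending on your prices, which would save roughly €4,500 to €6,000.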